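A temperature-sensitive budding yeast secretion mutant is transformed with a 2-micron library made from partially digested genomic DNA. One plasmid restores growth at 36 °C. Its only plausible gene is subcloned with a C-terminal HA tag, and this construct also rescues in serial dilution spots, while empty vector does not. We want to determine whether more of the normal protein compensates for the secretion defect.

Consider how each plasmid arose. Restriction enzymes cut without regard to gene boundaries, so an insert can lack its gene's stop codon. Ribosomes then continue into the vector:

Library product = native protein − lost residues + vector tail.

Tagged product = native protein + tag.

Both constructs would thus raise dosage and alter the terminus, and their agreement cannot distinguish those causes. Empty vector removes both at once. The deciding construct must raise dosage alone, which dictates the procedure.

1. Sequence both junctions and translate any frame entering the vector to its first stop.
2. Clone the full-length, untagged wild-type gene, with native promoter and 3′ UTR, into the same vector.
3. Spot it beside the other three transformants on shared plates, since medium can affect suppression.

Comparable rescue supports dosage suppression. Otherwise, build the exact library variant and a full-length version with an unrelated tail, keeping regulatory sequences identical. Rescue by both implicates an altered end, whichever tail supplies it. This reasoning does not predict how often that happens, so each hit needs checking.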